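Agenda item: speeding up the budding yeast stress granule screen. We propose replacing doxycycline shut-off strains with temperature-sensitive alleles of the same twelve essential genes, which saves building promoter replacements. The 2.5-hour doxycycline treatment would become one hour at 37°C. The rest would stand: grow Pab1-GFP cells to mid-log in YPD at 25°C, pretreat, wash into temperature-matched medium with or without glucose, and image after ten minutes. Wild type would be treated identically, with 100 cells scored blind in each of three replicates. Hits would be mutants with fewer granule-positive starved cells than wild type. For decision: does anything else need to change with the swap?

The ten-minute starvation readout was set up for cells that had spent the whole experiment at 25°C. Doxycycline does little to wild-type yeast at shut-off doses, so glucose withdrawal was their first real stress. After the swap, every cell will meet starvation having already spent an hour responding to heat.

Could 37°C produce granules by itself? Robust Pab1 heat granules generally need higher temperatures, and your glucose-containing samples would reveal any that formed, so that is covered. Temperature-matched washes avoid an additional shock, and blind scoring deals with observer bias.

The opposite effect worries me more. An hour at 37°C induces chaperones, including Hsp70 and Hsp104, which disperse Pab1 condensates, and it preadapts cells to later stresses. Wild type might therefore form granules more slowly, or in far fewer cells, when glucose is removed. Treating it identically keeps the comparison fair, but does not ensure that there is a response left to reduce. Because your hits are defined by fewer positive cells, that matters a great deal. If wild type fell to, say, ten positives per hundred, even a mutant that halved the response would be hard to distinguish with three replicates, and you could finish all twelve strains with nothing interpretable.

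I can't tell from the plan how strong that suppression would be in your background, but finding out takes about a day and no new strains. Before committing, compare wild type held at 25°C with wild type given the hour at 37°C, each washed into medium with and without glucose and scored at ten minutes. If the warmed cells still give a strong starvation response, close to that at 25°C, adopt the temperature-sensitive alleles with the rest unchanged. If the response is substantially blunted, keep the doxycycline design and build the promoter replacements.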